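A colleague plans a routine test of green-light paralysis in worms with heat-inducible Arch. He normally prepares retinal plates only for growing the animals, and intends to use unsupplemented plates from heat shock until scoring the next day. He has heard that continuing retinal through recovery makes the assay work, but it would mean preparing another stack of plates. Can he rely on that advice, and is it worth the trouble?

Yes, and his present plan would cost him the entire response. Worms removed from retinal at induction, or 3 hours afterwards, do not stop under green light, despite having grown on it. Continued feeding is a dependable remedy, with about 90% responding by 12 hours.

Moving them off retinal at 24 hours also works in one tagged line, though he would need to check that against continuous feeding in his own. He has no need for that move. He should seed the extra plates with bacteria containing 500 µM retinal and score 12–24 hours after heat shock.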